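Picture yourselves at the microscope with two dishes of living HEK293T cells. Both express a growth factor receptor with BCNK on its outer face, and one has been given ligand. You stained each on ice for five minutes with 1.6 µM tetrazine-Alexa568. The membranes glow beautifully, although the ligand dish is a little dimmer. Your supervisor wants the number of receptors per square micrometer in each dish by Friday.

Before answering, ask how many receptors you can actually see. Solution kinetics promises half or more. On a cell, expect nearer twenty percent, because the reaction sprints for a minute or two and then walks. Ligand may lower that share further, so dimmer need not mean fewer.

Can you force it to finish? Waiting and warming buy little, and piling on dye brings shrinking rewards and sick cells.

So you build in a second counter, an eGFP on the cytoplasmic tail. Find out how bright one molecule of each fluorophore is, using fluorescence correlation spectroscopy in solution at your imaging settings. Remove the tetrazine's quenching beforehand with thirty minutes in 500-fold excess BCNK.

Now count photons from fifteen to forty cells per dish, using the same equatorial membrane pixels for both colors. Divide mean counts by the product of dwell time and brightness to get molecules. Divide green by 0.8, since some eGFP is dark. Red over green is your efficiency. Green over π times the lateral and axial focal radii is your density.

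Laboratories have had mixed outcomes here, so put my twenty percent to the test in both dishes.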